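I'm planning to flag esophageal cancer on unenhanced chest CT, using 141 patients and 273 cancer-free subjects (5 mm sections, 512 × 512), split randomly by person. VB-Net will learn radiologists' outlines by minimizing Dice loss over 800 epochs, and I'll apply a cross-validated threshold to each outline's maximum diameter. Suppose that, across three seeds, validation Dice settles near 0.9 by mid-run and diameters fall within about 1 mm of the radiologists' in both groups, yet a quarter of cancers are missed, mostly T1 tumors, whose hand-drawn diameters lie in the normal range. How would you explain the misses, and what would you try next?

My first thought is to separate the quality of the outline from the usefulness of the number taken from it. Could training have stopped too early? That would require outlines still changing enough to move cases across the threshold. With Dice flat from mid-run across three seeds and diameters within about 1 mm of the radiologists', more epochs could shift only a few borderline cases.

I also wonder whether measurement error really cancels between groups. Dice is dominated by the bulk of the outline, so the network could smooth away small tumors while tracing normal esophagus well. But diameter agreement holds in both groups, and the missed tumors measure normal even by hand. A perfect copy of the radiologists would miss them too.

What else differs between these people? Outer diameter varies with swallowed air, contraction, body size and anatomical level. Those differences can amount to several millimeters, and one threshold doesn't cancel them. A T1 tumor, confined to mucosa or submucosa, may add less than that, with 5 mm sections blurring it further.

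So I'd attribute the misses to maximum diameter being insensitive to early cancer. Lowering the threshold would mainly trade them for false positives. I'd keep the segmentation and try wall thickness where the lumen is visible, asymmetry, and focal change relative to neighboring sections, or a classifier on the segmented region, using thinner reconstructions if available. I'd compare T1 sensitivity at fixed specificity, expecting modest gains, because some of these tumors will be invisible on unenhanced CT and need endoscopy.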